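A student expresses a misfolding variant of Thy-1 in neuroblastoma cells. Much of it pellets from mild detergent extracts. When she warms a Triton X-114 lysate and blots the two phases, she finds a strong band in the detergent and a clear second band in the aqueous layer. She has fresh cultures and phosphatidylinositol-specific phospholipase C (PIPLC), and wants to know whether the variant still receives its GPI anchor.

**1. Why should she denature the lysate in 3 M guanidine before separating any phases?**

Aggregated protein can stay aqueous even when anchored, probably because its lipid is buried. Her aqueous band therefore cannot yet be called unanchored. Denaturing only the detergent phase would miss exactly this material.

She should lyse a 35-mm well on ice for 30 minutes in 400 µL lysis buffer (2% Triton X-114 in PBS, pH 7.4), then clear at 16,000 × g for 2 minutes at 4°C. After reserving some for native separation, she mixes 120 µL lysate per reaction with 120 µL of 6 M guanidine hydrochloride and waits 45 minutes at room temperature.

**2. What must happen before she adds PIPLC?**

The guanidine must be removed. She adds 150 µL lysis buffer and 1,000 µL wash buffer (0.1% Triton X-114 in PBS), but this leaves about 0.5 M, at which digestion can fail. She therefore warms to 37°C for 10 minutes, spins unchilled at 21,000 × g for 10 minutes, and thoroughly removes the aqueous layer. Adding 550 µL wash buffer to the remaining 50 µL gives about 0.04 M. She chills this until clear.

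**3. How does she finish and interpret the test?**

She incubates with or without 8 U PIPLC for 2.5 hours at room temperature and separates again. Each phase receives 30 µg BSA before methanol/chloroform precipitation, boiling in SDS sample buffer, and blotting in equal proportions.

Enzyme-dependent loss from detergent indicates an anchor. Aqueous gain may be weak because delipidated protein binds PVDF poorly. Comparing native and denatured partitioning reveals masking. If an endogenous anchored protein also fails to shift, she should add a wash and check the enzyme. These conditions rest on limited work with prion mutants, so she needs those controls and should not report an anchored percentage.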